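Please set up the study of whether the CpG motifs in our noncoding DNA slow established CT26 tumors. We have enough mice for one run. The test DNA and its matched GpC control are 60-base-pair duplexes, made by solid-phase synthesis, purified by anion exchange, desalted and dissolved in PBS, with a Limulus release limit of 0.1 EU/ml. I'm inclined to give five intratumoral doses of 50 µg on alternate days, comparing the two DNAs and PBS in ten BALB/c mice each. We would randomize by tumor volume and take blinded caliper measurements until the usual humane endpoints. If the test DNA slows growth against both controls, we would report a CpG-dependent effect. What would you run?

With only one run, I need to know whether anything besides CpG could separate my two DNAs. Endotoxin is the usual suspect, but a 50 µl injection at the release limit contains at most 0.005 EU, or about half a picogram. That is orders of magnitude below what I would expect to affect a tumor, and chemical synthesis gives little opportunity for other bacterial products to enter. Further purification would buy me nothing.

A 60-base-pair duplex is long enough to engage cGAS if it reaches the cytosol, so either DNA might slow growth independently of its motifs. However, the GpC control has the same length, composition and dose, and should share that activity. Repeated needle injury is common to all three groups. Requiring the test DNA to beat both controls already covers these explanations.

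Could I be giving too little? At about 40 kDa, 50 µg is roughly 1.25 nmol, which initially gives around 10 µM through a 100 mm³ tumor. That is ample on the scale of TLR9 stimulation, although leakage and nucleases will reduce it, and a duplex may be a weaker agonist than a single strand. I can't be sure the exposure will suffice, but five doses give it a fair chance, and changing the backbone or adding a carrier would test a different material.

If tumor volumes vary by around 40%, ten mice per group should reveal something like a halving. I could miss a modest effect, but splitting the same animals into more arms would only increase that risk. Nor do I need a receptor-blocking arm, since my claim concerns the motifs.

I'll run the study as planned, with three randomized groups of ten, five 50 µg doses and blinded measurements. If the test DNA slows growth against both GpC and PBS, I'll report a CpG-dependent effect.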